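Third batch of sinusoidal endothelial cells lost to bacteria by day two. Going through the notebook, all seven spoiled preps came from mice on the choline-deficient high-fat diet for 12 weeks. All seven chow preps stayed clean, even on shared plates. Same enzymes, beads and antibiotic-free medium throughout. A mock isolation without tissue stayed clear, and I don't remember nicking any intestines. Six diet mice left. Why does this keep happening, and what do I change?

The bacteria are most likely arriving in the livers themselves, probably from the gut, which sterile technique cannot prevent. This diet can weaken the gut barrier and impair hepatic bacterial clearance, and without antibiotics a few survivors are enough. Your clean chow wells and mock argue strongly against reagents. The other candidates are greasy fur contaminating the incision, or an infection in the diet cages.

On the next mouse, add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer from digestion onward, including washes, any gradient and the bead buffer. Only the initial perfusion goes without. Keep antibiotics in the medium, since some bacteria may survive, then rinse gently and refeed once the cells attach. These are working doses for stellate cell isolation, so check that your endothelial cells attach and survive normally. Treat chow cells identically, and remember that antibiotics leave endotoxin behind, which can affect inflammatory readouts.

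For that same prep, disinfect the fur thoroughly and change instruments after opening the skin. Culture a skin swab, a small tied-off piece of liver taken before perfusion, and a sample of the final suspension washed free of antibiotics on blood agar and in broth, alongside a chow control. Gut organisms in the liver suggest translocation, while sterile liver with matching skin and suspension isolates points to the dissection. If you still have a spoiled well, send it for identification and sensitivities first.

Hold the other five until the cells stay clean past day three, and freeze some fresh cells for RNA from each prep. Involve your vet if you see abscesses or sick mice.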